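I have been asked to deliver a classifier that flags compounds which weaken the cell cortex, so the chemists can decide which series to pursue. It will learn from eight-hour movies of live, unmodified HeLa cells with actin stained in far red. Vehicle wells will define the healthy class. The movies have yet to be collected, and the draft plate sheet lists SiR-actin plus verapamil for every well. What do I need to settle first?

My classifier can only be as good as its healthy class, and this recipe could make those cells bleb. SiR-actin stabilises filaments, and with verapamil it can set HeLa cells blebbing within an hour. The model might then learn that blebs are normal and miss the compounds we want. Staining every well alike will not rescue it, since the probe may interact with each compound differently.

Could I just drop the verapamil and use less? Even 100 nM can give blebs and aggregates over six hours, while 30 nM stains faintly after two.

I will change the sheet to the weaker-binding SiR-XActin, at 1 µM for two hours at 37°C, with no verapamil and no wash. Compound dilutions must contain it too, or the signal will fade.

Its gentleness rests mainly on its developers' observations, so I will run a ten-hour pilot before collecting training data. I want the lowest dose within 0.5–1 µM that outlines most cells, shows no aggregates or thickened fibres, and matches solvent-only wells for circularity and blebbing in transmitted light.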